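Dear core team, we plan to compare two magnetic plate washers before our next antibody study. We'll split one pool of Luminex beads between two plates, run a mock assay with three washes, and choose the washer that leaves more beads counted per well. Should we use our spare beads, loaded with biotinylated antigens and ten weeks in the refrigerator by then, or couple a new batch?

Stored protein reagents always give us pause, because they can keep changing long after they are made. On coupled beads, weeks at 4°C can shift antibody signals in either direction, probably as the antigen deteriorates, and biotinylated antigens are particularly susceptible. Beads meant for months of antibody measurements therefore go into single-use aliquots at −80°C right after coupling, to be thawed once.

To mislead you, though, that change must reach your readout, and you are only counting beads. The reader recognises them by their size and internal dyes, regardless of how much antibody binds. Both washers also receive the same pool. Your antigens may well have drifted, but that cannot decide which washer wins. Use the refrigerated spares, resuspend them as usual, and compare the counts.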